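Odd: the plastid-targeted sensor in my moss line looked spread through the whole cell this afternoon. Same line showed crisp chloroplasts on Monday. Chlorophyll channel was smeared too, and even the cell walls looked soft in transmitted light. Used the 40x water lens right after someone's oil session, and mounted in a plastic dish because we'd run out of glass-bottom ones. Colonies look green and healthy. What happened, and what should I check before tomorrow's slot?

This is almost certainly optical, and your line is probably fine, since mistargeting couldn't blur chlorophyll or cell walls. The plastic dish is the likeliest cause, as its base is usually about 1 mm thick and most water lenses expect 0.17 mm glass. Oil on the lens comes next, then a bubble or a moved correction collar.

Before tomorrow's slot:

1. Mount some moss in water between a slide and a No. 1.5 coverslip, with the coverslip facing the objective. Tape spacers prevent crushing.
2. Inspect the lens, since water beading oddly suggests oil. Blot it, then clean with fresh lens tissue and the facility's approved solvent.
3. Set the collar, if there is one, to 0.17 mm and apply a fresh, bubble-free drop of water.
4. Check cell walls and chlorophyll first, then the sensor with Monday's settings.

If it's still soft, try a dry 20x on the same slide. A crisp image there points to the water lens, so ask the facility to inspect it. If it's a dipping lens, skip the coverslip and suspect oil first.

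Only suspect the line if chlorophyll is sharp while the sensor stays diffuse, and leave today's images out of any quantification.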